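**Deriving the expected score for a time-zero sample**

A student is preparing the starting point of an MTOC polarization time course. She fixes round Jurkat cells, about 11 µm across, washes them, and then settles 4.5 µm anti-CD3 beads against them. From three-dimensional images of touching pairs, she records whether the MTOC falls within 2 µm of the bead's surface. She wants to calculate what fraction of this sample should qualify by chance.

Living Jurkat cells can engulf beads, raising chance proximity. These cells were fixed before meeting beads, so the ordinary external-bead calculation holds for this sample.

Ignoring the nucleus, treat the MTOC as a random point in a sphere of radius R = 5.5 µm. Qualifying points lie within r = 4.25 µm of the bead's center, which is d = 7.75 µm from the cell's center. The spheres overlap by

V = π(R + r − d)²[d² + 2d(R + r) − 3(R − r)²]/(12d).

Dividing by the cell volume, 4πR³/3, gives roughly 4%, which she can use without an uptake correction.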